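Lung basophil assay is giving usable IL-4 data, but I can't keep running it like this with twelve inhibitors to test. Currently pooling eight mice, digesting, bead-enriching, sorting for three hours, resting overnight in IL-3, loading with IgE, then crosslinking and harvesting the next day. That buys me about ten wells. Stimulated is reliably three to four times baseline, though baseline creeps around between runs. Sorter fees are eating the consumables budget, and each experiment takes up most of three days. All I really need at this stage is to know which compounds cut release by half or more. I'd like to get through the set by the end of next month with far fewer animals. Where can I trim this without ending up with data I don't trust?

Try unsorted lung digest, which can respond without enrichment, IL-3 or IgE loading. Plate a million cells per well, add inhibitors for 30 minutes, then anti-FcεRIα (MAR-1, 1 µg/mL), since anti-CD200R3 (Ba13) may give nothing. Collect at three hours, when background is lower. This varies between labs, so first check on one or two mice that IL-4 reaches about three times isotype.

Test three concentrations in triplicate on two independent preps, checking viability. Include unstimulated, isotype, vehicle and Syk inhibitor controls on every plate, and calculate inhibition after subtracting that plate's baseline to handle drift.

If the window is too small, culture marrow from two mice in 10 ng/mL IL-3 for seven to ten days, bead-deplete c-Kit-positive mast cells, and load with IgE on the last night. Wash, plate 50,000 per well and crosslink for four to six hours.

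Mixed or cultured cells can differ in sensitivity, so take anything above about 40% inhibition, plus one negative, into bead-enriched lung basophils, comparing once against sorted cells.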